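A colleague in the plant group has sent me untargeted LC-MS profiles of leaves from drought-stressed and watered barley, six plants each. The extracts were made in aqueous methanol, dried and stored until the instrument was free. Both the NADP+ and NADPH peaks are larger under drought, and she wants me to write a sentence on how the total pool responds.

Writing "drought enlarges the pool" could get the direction backwards. These cofactors decay during routine handling, and stressed leaves may yield extracts that lose different amounts, which replication cannot fix. I'll check whether precursors and pentose phosphate intermediates fit, then harvest fresh leaves regardless. I'll grind them frozen, extract briefly in cold acidified solvent, neutralize, and quantify each form by calibrated, targeted LC-MS that day. I can't assume this works in barley, so spiked standards must show comparable recovery in both treatments. Her sentence will rest on the new totals.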